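A formulation chemist would naturally assume that a drug cannot dim a dye whose spectrum lies far from its own. Yet curcumin dims the tracer DiD when they share tiny oil droplets. The effect is unexplained, and can pass for poor delivery into cells.

Geneticists make a similar assumption, that equal doses of an inducer yield equal amounts of protein. Removing two gene-activating helpers can raise the yield, possibly concealing the protein's weakened grip on chromosomes. Though unrelated in mechanism, both experiments alter their own yardstick.

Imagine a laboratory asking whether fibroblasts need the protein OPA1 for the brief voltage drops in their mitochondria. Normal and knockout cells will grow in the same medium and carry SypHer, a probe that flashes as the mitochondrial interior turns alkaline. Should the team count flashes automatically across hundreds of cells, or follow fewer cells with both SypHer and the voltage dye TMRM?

Counting a proxy works only if both groups produce it equally readily. The flash is this laboratory's yardstick, and the knockout, like curcumin, may shrink it. Without OPA1, voltage drops can continue about once a minute per cell while almost none produces a flash. The large survey would then declare OPA1 essential, precisely and wrongly. The evidence across laboratories is mixed, so each must check for itself.

The second design provides that check. Swapping pH probes, as the chemist might swap dyes, would not restore a missing pH response. The team should load 20 nM TMRM, capture both colours together at least every second, and locate events by TMRM alone. It should then publish how often the voltage drops, and what proportion of drops bring a flash.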